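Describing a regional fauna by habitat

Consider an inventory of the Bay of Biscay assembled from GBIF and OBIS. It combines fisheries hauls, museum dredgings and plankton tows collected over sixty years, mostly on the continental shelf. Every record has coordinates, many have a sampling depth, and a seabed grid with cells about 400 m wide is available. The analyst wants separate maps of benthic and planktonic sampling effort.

Two depth checks are needed, and their results belong on separate lines of the report. The coarse check excludes records reported below a contour, such as 500 m, but positioned on its shallow side. It typically removes a few per thousand. Comparing each record with its own cell can reject half of those with depths, chiefly over the shelf, leaving a set that is only about one-twentieth benthic. Deleting these failures may therefore make the seabed look less studied than it is.

After the coarse check, assign records lacking depth to zones by position, mark them, and keep them for overall coverage and richness. For the others, let d be sampling depth minus cell depth, measured positive downward, and let t reflect reported depth accuracy. Values below −t are planktonic, values from −t to t are benthic, and values above t are stored but left out of the habitat maps. Tally coastal records without a cell apart.

These proportions do not hold for every compilation. Estimate them from a random sample, repeat with several tolerances, and inspect failures by location and source.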